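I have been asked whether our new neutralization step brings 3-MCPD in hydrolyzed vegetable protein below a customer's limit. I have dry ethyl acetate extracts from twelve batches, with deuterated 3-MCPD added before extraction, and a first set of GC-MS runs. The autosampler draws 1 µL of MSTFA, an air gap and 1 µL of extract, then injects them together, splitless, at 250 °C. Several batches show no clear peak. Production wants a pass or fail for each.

These peaks come from derivative made during the injection, so their size depends on how long the reagent stays in the liner. MSTFA boils near 130 °C and probably leaves a 250 °C liner before finishing its work. I cannot pass a batch on a missing peak yet.

I will start at 100 °C with 60 seconds splitless, then scan both sides with four replicates each, since too cold an inlet also loses signal. Other labs' results are mixed, so I need that check.

I will judge by apparent yield, which is the peak area divided by that of an equal amount of standard heated 1:1 with MSTFA at 70 °C for an hour in an unpierced vial. Ratios to the deuterated analogue would hide the loss.

I expect only about a third. If our inlet is programmable, ramping from 60 to 250 °C at 2 °C/s with 120 seconds splitless may give about half. I will then recalibrate with the same injection, confirm matrix spikes at the reporting limit and rerun the batches.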